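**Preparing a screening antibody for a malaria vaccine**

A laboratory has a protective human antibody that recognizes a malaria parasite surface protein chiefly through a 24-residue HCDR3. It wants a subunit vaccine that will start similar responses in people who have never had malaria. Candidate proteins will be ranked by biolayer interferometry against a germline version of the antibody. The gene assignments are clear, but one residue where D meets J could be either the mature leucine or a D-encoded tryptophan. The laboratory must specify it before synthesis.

A screening antibody of this kind should resemble the precursors that are common among recipients. Alignment and lineage reconstruction address a different matter, namely what happened in the original donor. Each recipient generates new junctions, in which trimming, nucleotide addition and the J segment may favor a residue other than leucine or tryptophan. Retaining leucine carries a particular risk, because a mature residue may support binding that typical precursors cannot achieve.

The position is therefore settled by counting what people actually make.

1. Collect deep heavy-chain repertoires from several malaria-naive donors. Depth matters because long-HCDR3 precursors may occur less than once per million sequences.
2. Return the clearly templated D and J residues to germline.
3. Define an amino acid pattern extending from the D motif to the J-encoded end of HCDR3. Keep the spacing, anchor the end, and let the uncertain position match anything. At mutated D positions, permit both the germline and mature residues.
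4. Search long HCDR3s without restricting the V-D junction. Begin at 24 residues and broaden the range if matches are few.
5. Reduce the matches to one entry per clonotype per donor. For all twenty amino acids, calculate frequency as entries carrying that residue divided by total entries.
6. Synthesize the antibody with the most frequent residue, whether or not it was an original candidate and even if it is likely to reduce binding.

A dependable choice appears in independent clonotypes across donors and remains first when any single donor is excluded. Scant counts or a near tie should be reported as unresolved.

Support for the procedure is narrow and comes from outside malaria research. The usual size of the bias is unknown, and better priming in people has not been demonstrated. Measuring the alternative constructs side by side will show how much the position matters for this antibody. Since any single construct omits junctional diversity and may keep mature residues elsewhere, leading proteins should eventually face a panel of natural junctions.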